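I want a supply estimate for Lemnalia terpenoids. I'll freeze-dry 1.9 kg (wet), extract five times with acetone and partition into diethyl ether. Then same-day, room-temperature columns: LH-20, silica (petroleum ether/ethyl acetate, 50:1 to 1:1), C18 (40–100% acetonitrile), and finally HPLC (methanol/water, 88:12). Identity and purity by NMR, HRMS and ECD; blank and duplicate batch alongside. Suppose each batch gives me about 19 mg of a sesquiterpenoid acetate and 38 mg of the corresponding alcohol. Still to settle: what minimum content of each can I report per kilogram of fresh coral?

The calculation compares purified material in a vial with what was present in wet coral. Incomplete extraction, evaporation during drying and discarded column fractions all separate the two. These losses need not cancel or be equal for both compounds, because each lowers the yield and leaves a minimum valid. The claim fails only if processing creates a compound, which neither the blank nor the duplicate batch would reveal.

One possibility is that ethyl acetate acetylates the alcohol on silica. To account for all the acetate, roughly 30% of the original alcohol would have to react. Transesterification on that scale generally needs a stronger acid, a base, heat or prolonged contact. A same-day column on ordinary silica at room temperature should give traces at most, and the long extraction uses acetone, which is not an acetyl donor.

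The reverse possibility is that the acetate is cleaved, inflating the alcohol. Freeze-drying and acetone extraction give esterases little opportunity, and brief contact with neutral aqueous methanol barely affects an ordinary acetate. Several milligrams would have to react to shift the alcohol figure by even 10%, which is unlikely under these conditions. Soft corals commonly make both terpenoid alcohols and their acetates, so finding the pair is not itself suspicious.

The denominator is already the wet mass, so no drying correction is needed. With each batch starting from 1.9 kg and purity confirmed, the reportable minimum contents are about 10 mg of acetate and 20 mg of alcohol per kilogram of fresh coral, or 0.001% and 0.002% by wet weight. They should be described as isolated yields for this collection, with the true contents probably higher.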